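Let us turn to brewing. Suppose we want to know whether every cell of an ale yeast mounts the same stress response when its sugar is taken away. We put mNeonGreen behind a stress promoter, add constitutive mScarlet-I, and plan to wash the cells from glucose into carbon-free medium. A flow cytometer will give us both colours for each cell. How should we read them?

In laboratory BY4741, this shift leaves even constitutive mNeonGreen dim and patchy while mScarlet-I persists, so green/red invents differences between cells. Our ale yeast needs checking. Shift three cultures expressing both colours from matching constitutive promoters, keep washed glucose controls, and look at 0, 4 and 8 hours. One narrow, unmoved ratio peak lets you keep the ratio. If red stops tracking size, reject both readouts. If only green falters, take the route already used in practice, though never compared with the ratio for accuracy: revalidate an mScarlet-I reporter and divide each cell's red height by its forward-scatter height.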